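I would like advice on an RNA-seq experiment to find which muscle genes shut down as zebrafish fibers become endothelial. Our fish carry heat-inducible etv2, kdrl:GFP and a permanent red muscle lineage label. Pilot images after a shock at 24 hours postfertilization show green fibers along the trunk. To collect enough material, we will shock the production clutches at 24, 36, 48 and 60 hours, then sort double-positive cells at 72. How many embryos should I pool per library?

Settle the induction before calculating pool size, because the production schedule will probably leave you almost nothing to sort. Your pilot used one shock. Expect four at 12-hour intervals to abolish the ectopic GFP, even though kdrl is an Etv2 target. Etv2 normally peaks at specification and then falls. The induced protein fades in about 8 hours, but its transcript outlasts your interval, so your plan approximates sustained exposure.

1. Return to a single 30-minute shock at 38.5°C at 24 hours. Get more cells by using more embryos.
2. Stage tightly. Fast muscle is competent at roughly 22 to 30 hours, and you can refine that by shocking separate groups once at different ages.
3. Check one, two and four shocks in a spare clutch, all begun at 24 hours and imaged at 72, with equally heated siblings lacking inducible etv2. The evidence for the loss is qualitative and its mechanism is unknown, so confirm it in your line.
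4. Inspect native vessels and hearts. Reject schedules that strongly dim intersomitic vessels or cause edema, since the libraries could reflect injury. Even one pulse may kill angiogenic sprouts.
5. Follow some fibers individually, stain for apoptosis and reimage after longer recovery. Fading cells may be dying or reverting, so do not answer fading with another shock.
6. Check lineage-labeled cells for incorporation into perfused vessels. Expect only a small minority of green fibers to get that far, and describe your sorted population as reporter-positive.
7. Run a trial sort on the chosen schedule. Embryos per library equals the cells your kit requires divided by the viable double-positive cells recovered per embryo. Collect at least three independent pools.

If you validate the hits in cultured human cells, choose their schedule afresh. They can convert during several days of uninterrupted ETV2, so test that with and without withdrawal.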